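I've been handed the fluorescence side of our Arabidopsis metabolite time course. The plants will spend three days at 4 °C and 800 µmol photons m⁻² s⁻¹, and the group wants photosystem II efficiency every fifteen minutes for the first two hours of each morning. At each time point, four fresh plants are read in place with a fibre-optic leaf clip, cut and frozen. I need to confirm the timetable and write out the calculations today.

I'll set the interval by how quickly the morning response unfolds, which means keeping the fifteen minutes they asked for.

Cold and strong light do make me pause. When the same plants are followed for days in these conditions, saturating pulses more often than hourly can inhibit them substantially, even though the added light is tiny. The evidence is slim, but for that design I would start at 60 minutes and check against plants measured only before dawn.

Here, though, each plant is read once and goes into liquid nitrogen. The fibre delivers its pulse to one patch of leaf, so the plants awaiting their turn aren't being flashed. A rosette sampled on the third morning has no history of pulses, and there is no way for their effects to accumulate. Hourly sampling would just lose the detail we need, and I see no reason for an extra control group.

The ordinary procedure will do.

1. I'll assign plants to time points at random across the shelf, so that position isn't confused with time.
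2. I'll confirm on spare plants that the pulse saturates, then discard those plants.
3. At each point, I'll clip a leaf of comparable age without shading it or changing its angle, and note the light level and leaf temperature.
4. I'll record steady fluorescence, F′, and give one pulse for the maximum, Fm′.
5. I'll freeze the rosette immediately, keeping it in the light and keeping the delay the same for every sample.
6. I'll calculate ΦPSII = (Fm′ − F′)/Fm′ for each plant and plot the mean and spread against time, treating the four plants as independent replicates.

This quantity needs no dark reference, so there are no dark periods to schedule. I'll tell the group that the timetable stands.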